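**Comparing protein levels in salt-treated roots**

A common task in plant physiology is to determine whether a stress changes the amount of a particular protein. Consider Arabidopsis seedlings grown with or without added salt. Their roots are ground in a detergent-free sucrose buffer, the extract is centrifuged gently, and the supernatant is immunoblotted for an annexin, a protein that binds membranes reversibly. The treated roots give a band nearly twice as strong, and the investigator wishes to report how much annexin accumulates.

Measure uncleared extract and the pellet before reporting accumulation. Even gentle centrifugation fractionates a detergent-free homogenate, so annexin released from sedimenting membranes strengthens the supernatant band without any increase in amount. A loading control cannot correct this.

Obtain the total by boiling ground roots directly in SDS sample buffer. Separately, spin the usual extract, resuspend the pellet to the supernatant's volume, and blot equal volumes. For each treatment, divide the pellet signal by the sum of both signals. A smaller pelleted share with an unchanged total indicates redistribution. Only a higher total demonstrates accumulation.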